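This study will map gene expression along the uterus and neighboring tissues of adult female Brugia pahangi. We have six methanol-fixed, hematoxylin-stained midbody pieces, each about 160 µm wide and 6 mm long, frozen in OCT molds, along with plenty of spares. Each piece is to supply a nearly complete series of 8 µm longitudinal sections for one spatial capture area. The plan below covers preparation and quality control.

A section contains the whole length of a worm only if the worm itself lies in the cutting plane. For diameter d, length L, tilt θ and thickness t, a straight piece gives about (d − L tan θ)/t full-length sections. Ours would give 20 when level, about 7 at 1°, and none at 1.5°. Pieces can freeze tilted or bowed, and aligning or capping the block face corrects neither. We will therefore re-embed each on a surface cut by the blade.

1. We will freeze plain OCT on the chuck and section it until there is a complete, flat bed larger than the piece.
2. We will lock the head angle and mark the chuck's rotation. Both must be preserved for the bed to stay parallel to the cut.
3. Guided by the stain, we will free the cold piece and remove as much old OCT as possible, since a lump underneath would tilt it again.
4. We will lay it down with its entire length touching the bed, softening a bowed piece only until it settles.
5. We will add a little chilled OCT and freeze it at once, without melting the bed.
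6. We will retract the head, reseat the chuck at its mark, let the temperature equilibrate, and advance at 8 µm.
7. We will collect from the first trace of tissue, avoiding OCT overlaps that could weaken attachment.

A series passes if both ends appear within a few sections of each other. A short, migrating profile will be recorded as tilt, and separate islands as bowing.

Evidence that this handling improves sections and spares RNA is limited. We will first rehearse on spares and compare RNA integrity numbers with and without re-embedding, pooling sections from two or three pieces per extraction.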